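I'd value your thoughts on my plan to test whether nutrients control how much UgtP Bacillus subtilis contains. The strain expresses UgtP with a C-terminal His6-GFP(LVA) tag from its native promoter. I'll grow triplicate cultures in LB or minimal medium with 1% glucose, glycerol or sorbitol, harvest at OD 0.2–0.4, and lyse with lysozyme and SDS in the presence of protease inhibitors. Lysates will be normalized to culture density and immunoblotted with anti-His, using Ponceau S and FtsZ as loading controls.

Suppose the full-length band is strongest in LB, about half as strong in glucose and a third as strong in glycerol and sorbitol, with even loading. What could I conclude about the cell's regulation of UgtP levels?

Let's imagine that loading is perfect and our conclusion is still wrong. Ponceau and FtsZ can't tell us whether the fusion behaves like native UgtP, so we work back to the tag. His6 could affect stability, but six histidines are unlikely to create a threefold nutrient response.

GFP(LVA) is a much bigger concern. LVA denotes an ssrA-type degradation signal, and at the C terminus it sends the fusion to Clp proteases, chiefly ClpXP, which can consume the attached UgtP too. Our band therefore reflects synthesis divided by the sum of growth dilution and engineered degradation. A stable protein can hold its concentration in slow growth because lower synthesis is offset by slower dilution. A rapidly degraded fusion loses that compensation. With growth rates differing roughly two- to threefold, this alone could produce our whole pattern, even with unchanged protease activity.

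So we can conclude that the destabilized fusion is more abundant in LB, but not that cells regulate native UgtP abundance or turnover this way. We should repeat the comparison with an antibody against untagged UgtP, or a functional His-only version at the native locus. If the difference persists, transcript measurements and a translation shutoff chase can separate synthesis from degradation.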